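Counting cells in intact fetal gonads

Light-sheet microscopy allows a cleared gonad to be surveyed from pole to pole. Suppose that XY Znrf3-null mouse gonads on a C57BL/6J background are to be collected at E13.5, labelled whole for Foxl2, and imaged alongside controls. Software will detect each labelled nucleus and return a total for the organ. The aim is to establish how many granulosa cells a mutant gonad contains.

Pair the imaging with a measurement of Pax8 in the cells to be counted. In this mutant, supporting-like cells, a Pax8-expressing population normally found near the rete, are greatly expanded and express more Foxl2 than in wild-type testes. The software will count them too, so the total risks overstating granulosa differentiation.

Simple filters may not repair this. Cropping out the rete may leave some behind, and it is not established how many a Sox9-negative rule removes. Rejecting only bright Pax8 cells misses the most granulosa-like ones, which express the least Pax8. Proceed as follows.

1. Reserve a few mutant gonads, with XX and XY controls matched for stage and strain. Cut sections that include the rete, centre and poles.
2. Perform Foxl2/Pax8/Sox9 RNAscope, with a negative-control probe on neighbouring sections.
3. Confirm that weak Pax8 signal registers above that background. This step matters most, since an assay that sees only strong signal will be falsely reassuring.
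4. Identify the cells that the imaging rule would call granulosa. Divide the number carrying any Pax8 above background by the total number identified.
5. Apply this fraction to the whole-organ count as a rough guide, and ask whether the conclusion would differ without those cells.

The fraction measures ambiguity. Other cell types express Pax8, the faintest supporting-like cells may escape detection, and Pax8-low cells could be immature granulosa cells. Do not simply discard them, and describe all stained counts as marker-defined. Where a claim rests on cell type itself, one way to estimate proportions is to sequence single cells from individual gonads and cluster them with matched controls.

If the ambiguous cells are too few to affect the conclusion, retain the Foxl2 totals. Otherwise, begin by trying a Pax8 co-stain on all samples, and tabulate Foxl2-positive cells with and without Pax8 in separate columns.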